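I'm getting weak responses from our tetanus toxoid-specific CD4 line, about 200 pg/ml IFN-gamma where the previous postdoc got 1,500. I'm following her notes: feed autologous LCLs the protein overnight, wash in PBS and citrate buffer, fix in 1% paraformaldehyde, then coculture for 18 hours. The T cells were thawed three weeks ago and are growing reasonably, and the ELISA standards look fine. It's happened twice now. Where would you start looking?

I'd start with the citrate wash and fixation. If that buffer is around pH 3, it's an acid strip, so check how long your cells sit in it, including the spin. Class II usually withstands one to three minutes, but around 20 minutes, even on ice, can strip class II epitopes from LCLs without killing them, and fixing straight afterwards prevents their replacement. How readily your tetanus epitopes come off needs testing. Poor neutralisation can also damage the cells. Feeding protein doesn't require this wash, so try PBS alone, and ask her if you can how she timed it and whether it belonged to a particular control.

Fixation itself often costs severalfold in signal, and leftover fixative harms T cells. Use fresh methanol-free paraformaldehyde for 5 to 10 minutes at room temperature, quench with 0.1 to 0.2 M glycine, and wash three times in medium.

Next comes the antigen. LCLs take up protein inefficiently, so an old aliquot or different lot matters. Titrate fresh, unadjuvanted toxoid at about 1, 10 and 30 µg/ml, and check that her dose wasn't in Lf units. After that, suspect the T cells, which can grow well yet respond poorly just after restimulation or lose specificity over repeated expansions. Use them 10 to 14 days after stimulation, following a night in low IL-2.

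One plate should separate these. Split toxoid-fed LCLs four ways, with and without citrate and with and without fixation, each with a no-antigen control. Judge the citrate effect from the fixed pair, since live cells can replenish epitopes during coculture. Start with 50,000 LCLs and 20,000 to 50,000 T cells per round-bottom well, counting the LCLs after the last wash because fixed cells are easily lost. Add peptide-pulsed live LCLs, using the epitope or a tetanus pool, and T cells with PMA/ionomycin.

If dropping a step restores the response, you've found the cause. Good peptide responses with poor protein responses throughout point to the toxoid or its processing. If peptide is weak too, or PMA/ionomycin is poor, test for mycoplasma and thaw earlier vials of both lines. Unless you need to stop processing at a set time, you can simply use live LCLs from now on.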